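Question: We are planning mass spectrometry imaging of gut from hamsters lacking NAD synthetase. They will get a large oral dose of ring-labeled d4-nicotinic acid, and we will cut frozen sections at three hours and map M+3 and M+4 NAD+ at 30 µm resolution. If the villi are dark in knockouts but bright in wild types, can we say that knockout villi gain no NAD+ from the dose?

Best answer: Consider what it takes to light a pixel. The product has to be made, and it has to contain one specific piece of the starting material. When a signal needs two things and you care about only one, you will tend to underestimate it. Cryo-EM users meet this when they judge motor binding by a diffraction signal that also needs regular order: wobbly motors look missing although they are attached.

Your equivalent of the wobbly motor is new NAD+ with an unlabeled ring. Dark villi would show that little tracer ring arrived in NAD+, but they might still be well supplied.

Nicotinic acid can drive synthesis without handing on its label. In synthetase-knockout mouse intestine this probably happens through BST1, which can switch the base of nicotinic acid riboside for the tissue's own nicotinamide. Whether hamsters do so needs testing. Include vehicle animals of each genotype, and extract villi microdissected from adjoining frozen sections for calibrated LC-MS. Compare absolute M+0 and total NAD+ with vehicle. Matching rises in the two would overturn your interpretation, and accompanying increases in labeled nicotinic acid riboside and unlabeled nicotinamide riboside would point to base exchange.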